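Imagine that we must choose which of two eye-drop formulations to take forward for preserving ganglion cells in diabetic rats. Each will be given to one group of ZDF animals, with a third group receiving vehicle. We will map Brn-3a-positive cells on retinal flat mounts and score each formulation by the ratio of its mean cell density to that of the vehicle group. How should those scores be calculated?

When coverage varies, calculate the scores from the disc-aligned region that all mounts share, and show whole-mount scores as well.

To see why, treat a mount as an inner zone of density C and an outer band of density P, which makes up a fraction f of its area A. It holds A[(1 − f)C + fP] cells, so its mean density is:

D = (1 − f)C + fP

Division removes A but leaves f. In rats P is below C, so D rises as f falls. Take P = C/2 for illustration. With f = 0.3, D is 0.85C, and with the band absent, D is C. Identical retinas then yield a ratio of 1.18, which would look like protection.

For f to stop mattering, every mount must cover the same positions. Centre the maps on the disc, orient them by the superior mark, close the cuts and keep only positions present in all three groups' every mount. These correspond anatomically provided the retinas began equal in size. Average each retina there, divide each treatment mean by the vehicle mean, and compare the formulations on those ratios and their confidence intervals.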